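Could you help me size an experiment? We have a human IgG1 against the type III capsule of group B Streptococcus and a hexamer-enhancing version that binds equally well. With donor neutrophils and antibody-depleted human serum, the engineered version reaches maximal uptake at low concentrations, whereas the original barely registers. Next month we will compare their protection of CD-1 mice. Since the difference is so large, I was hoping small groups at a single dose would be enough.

Measure the gap in mouse complement before setting group sizes. Your original may be much more active there, so human serum alone could leave you underpowered.

Titrate both antibodies twofold from 8 µg/mL in 2.5% CD-1 serum, which should suffice with your donor neutrophils. Run human serum alongside, and give each serum its own heat-inactivated control (56°C, 30 minutes). If the mouse curves lie closer together, plan for a smaller effect. Evidence for this narrowing is limited to one pneumococcal antibody family, so check by giving mice the original at both equal and triple doses.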